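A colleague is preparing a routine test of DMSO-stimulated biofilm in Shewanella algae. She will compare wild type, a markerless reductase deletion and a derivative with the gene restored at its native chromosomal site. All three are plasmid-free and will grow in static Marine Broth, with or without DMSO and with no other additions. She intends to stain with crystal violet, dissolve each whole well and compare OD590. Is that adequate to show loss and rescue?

Yes. Whole-well totals mislead in static S. algae cultures when an empty vector raises baseline biofilm enough to hide the roughly twofold DMSO response. Her gene is restored on the chromosome, and none of her cultures contains a plasmid, selective antibiotic or inducer. There is therefore no vector-driven ring to swamp the signal, and no plasmid or additive to weaken the response. She should dissolve the whole wells as planned and judge loss and rescue from each strain's OD590 with and without DMSO.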